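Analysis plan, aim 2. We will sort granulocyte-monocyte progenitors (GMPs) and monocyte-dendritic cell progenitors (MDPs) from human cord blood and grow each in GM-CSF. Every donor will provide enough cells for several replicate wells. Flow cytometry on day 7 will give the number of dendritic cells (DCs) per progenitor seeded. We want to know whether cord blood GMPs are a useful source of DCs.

A day 7 count alone could dismiss GMPs that are productive but slow. In C57BL/6 mouse cultures with GM-CSF-conditioned medium, DCs from MDPs peak within a week, whereas those from GMPs peak after the second week. That timing is not established for human cells, so we will check it. Replicate wells from one GMP sort will be harvested on day 7 or fed until day 21, and we will compare absolute numbers of live GMP-derived DCs. If the late count is clearly higher, we will judge GMPs on the later harvest.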